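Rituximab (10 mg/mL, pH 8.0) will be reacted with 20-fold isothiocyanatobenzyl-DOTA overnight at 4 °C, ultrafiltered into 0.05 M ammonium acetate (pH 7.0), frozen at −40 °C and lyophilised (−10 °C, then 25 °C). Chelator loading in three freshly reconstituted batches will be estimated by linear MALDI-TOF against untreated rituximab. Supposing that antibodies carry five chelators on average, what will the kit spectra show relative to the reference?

Let's follow one antibody. It spends the night cold at pH 8, where a few amino groups attack the isothiocyanate and form stable thioureas. Ultrafiltration removes free chelator and leaves it in neutral ammonium acetate. It is then frozen and dried, reaching 25 °C only after most of the water has gone, and is measured soon after reconstitution.

Could its chains break along the way? To change our spectrum, a sizeable fraction would need cleaved peptide bonds or separated chains. We have supplied no protease, reductant, strong acid or sustained heat, so appreciable fragmentation is unlikely, and the chelators should stay attached.

Freezing and drying without a protective sugar could cause some unfolding or aggregation. However, that leaves the monomer's covalent mass unchanged, and would bias our estimate only if we lost a large fraction selectively by loading. We would assess aggregation and binding separately, since MALDI establishes neither.

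So we expect intact antibody shifted to higher mass in all three batches. Each chelator adds about 552 Da with no leaving group, so five add about 2.76 kDa. If our reference is near m/z 147,000, the singly charged kit peak should be near 149,800, and the doubly charged peak should move from about 73,500 to 74,900. The peaks should be somewhat broader, because different loadings and glycoforms overlap without resolving into a ladder, with no substantial new fragment peaks. Dividing the singly charged centroid shift by 552 should give us about five.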